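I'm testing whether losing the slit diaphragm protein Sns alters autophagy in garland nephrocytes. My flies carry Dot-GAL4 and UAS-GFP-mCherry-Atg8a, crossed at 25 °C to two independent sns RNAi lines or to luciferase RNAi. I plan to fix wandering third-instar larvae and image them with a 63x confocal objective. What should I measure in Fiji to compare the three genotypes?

Use the mean green intensity inside each cell's full outline. If Sns loss stimulates autophagy, expect that number to fall.

It is tempting to run Analyze Particles, but garland cells probably turn over the fusion protein too fast for prominent labeled vesicles to collect. It accumulates when autophagy fails, so bright particles could lead you to the opposite of the right answer. Leave mCherry out of the calculation, as it behaves unpredictably in this tissue.

1. Add Tor RNAi and Atg5 RNAi crosses as your high and low autophagy references. Include Tsc1 RNAi if you want an indirect inhibitor too.
2. Keep them all on Dot-GAL4 at 25 °C with equal numbers of UAS constructs, because unequal expression would masquerade as altered turnover.
3. Dissect about eight larvae per cross, revising that number once you know your variability.
4. Adjust laser and gain until the darkest reference cells are detectable and the brightest remain in range. Use those values throughout.
5. In Fiji, draw a freehand selection around each cell's equatorial section. Record the green channel's mean gray value and subtract that of a nearby empty region.
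6. Reduce each larva to one number by averaging its three brightest representative cells.
7. Calculate relative GFP = that number / average for luciferase larvae.
8. Compare each sns line with luciferase, for example by Dunnett's test on the larval values. Both lines lying below one suggests enhanced autophagy, and both lying above suggests suppression.

Support for this relative index is limited, and results elsewhere are mixed. Interpret sns only if your Tor cells darken and your Atg5 cells brighten.

Finally, changes in size or protein output could mimic an effect. Repeat the knockdown with UAS-GFP alone, which should hold steady, and see whether removing Atg5 restores any lost reporter signal. Before publishing, examine autophagic vesicles by electron microscopy.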